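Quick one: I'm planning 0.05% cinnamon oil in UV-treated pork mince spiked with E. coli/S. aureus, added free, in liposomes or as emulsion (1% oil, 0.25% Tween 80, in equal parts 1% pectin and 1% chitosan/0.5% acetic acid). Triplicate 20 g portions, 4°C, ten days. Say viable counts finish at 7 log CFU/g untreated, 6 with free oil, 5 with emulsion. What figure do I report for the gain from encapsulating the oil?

The comparison I want is emulsion against free oil, since both contain the same oil dose. But the emulsion also brings acetic acid and chitosan, both antimicrobial, so I need to check whether they could supply the extra log.

Reaching 0.05% oil from a 1% emulsion takes about 1 g per 20 g portion, a twentyfold dilution. After the equal-parts mixing, that leaves roughly 0.025% chitosan and 0.0125% acetic acid, or 2 mmol/kg, in the meat. Pork buffers at roughly 50 mmol/kg per pH unit, so the pH should fall by only about 0.04. Near pH 5.8, less than a tenth of that acid is undissociated, around 0.2 mM, well below the several millimolar usually needed for substantial inhibition. Chitosan at 0.25 mg/g could act in broth, but here it is partly complexed with pectin and surrounded by protein and fat. Useful preservation in mince generally takes roughly ten or more times as much. The carrier might contribute a little, but I doubt it explains a tenfold difference. An oil-free carrier portion would measure its share.

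I also wonder what is being counted. E. coli and S. aureus barely grow at 4°C, and UV treats only exposed surfaces, so any rise to 7 log would probably be surviving cold-tolerant flora. That leaves the comparison intact, but I'd call the results total viable counts unless they came from selective plates.

I'd report a gain of 1 log CFU/g for the emulsion over free oil at day ten, meaning tenfold or 90% lower counts. The 2 log difference from untreated meat is the effect of the whole treatment, including the 1 log that free oil already achieves. This figure applies to the emulsion formulation, and the liposomes need their own comparison with free oil.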